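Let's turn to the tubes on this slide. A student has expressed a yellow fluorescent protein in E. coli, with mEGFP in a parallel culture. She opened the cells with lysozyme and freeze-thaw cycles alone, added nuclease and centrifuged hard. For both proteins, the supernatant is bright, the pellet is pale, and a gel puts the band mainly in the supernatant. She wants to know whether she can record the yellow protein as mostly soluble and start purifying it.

Yes, she can. You should distrust a bright supernatant when the cells were sonicated, because aggregates can fluoresce and sonication can disperse them until they no longer pellet. In that case, you would extract fresh cells with a mild detergent such as B-PER. Experience of that effect varies between laboratories, so test it on a split culture when it matters. But look at how she opened her cells. They never met a sonicator, so that source of error is absent. She records "mostly soluble," without claiming it is monomeric, and loads her column.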